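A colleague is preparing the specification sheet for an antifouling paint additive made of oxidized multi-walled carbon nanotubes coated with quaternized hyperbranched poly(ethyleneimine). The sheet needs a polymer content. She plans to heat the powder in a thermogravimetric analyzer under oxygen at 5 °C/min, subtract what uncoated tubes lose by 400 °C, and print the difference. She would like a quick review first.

That figure shouldn't go on the sheet. In oxygen, these coated tubes lose far more below 400 °C than their nitrogen-derived polymer content and the blank together explain, probably because some tube carbon burns with the coating. She should wash off free polymer, dry the additive, and obtain nitrogen mass percentages (N) for it, the starting tubes and the exact quaternized polymer used:

Polymer wt% = 100 × (N_additive − N_tubes)/(N_polymer − N_tubes)

The sheet should list this as an estimate from nitrogen analysis and cite the heating curve only as evidence of coating.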